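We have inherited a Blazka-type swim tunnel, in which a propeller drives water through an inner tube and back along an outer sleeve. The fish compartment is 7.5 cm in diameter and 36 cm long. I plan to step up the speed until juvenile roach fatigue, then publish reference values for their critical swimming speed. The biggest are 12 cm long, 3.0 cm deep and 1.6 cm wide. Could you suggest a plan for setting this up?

Start by finding a wider tunnel. This one could give reference values around a fifth too low, even though it satisfies the traditional rule that a fish should block less than 10% of the bore.

1. Calculate the largest fish's cross-section as A = π × depth × width / 4, which gives 3.8 cm². Your tube's area is 44 cm², so blockage, b, is about 8.5%. At that level water speeds up unevenly along the body, and fish tend to substitute quicker beats and bursts for wider strokes, even when the tail is well clear of the wall.

2. Choose the bore for b = 0.02, because you need absolute values. For a round tube, the diameter is √(4A/(πb)), which rounds up to 16 cm. If you cannot drive that much water, use at least 10 cm to remain under 5%.

3. Do not substitute the solid-blocking multiplier, 1 + 0.4(L/T)b^1.5, where L is body length and T is maximum thickness. Expect it to close only about a fifth of the gap.

4. Provide four body lengths or more between the grids, here 48 cm. Your present three leave little room to burst and recover, which alone can cost a tenth or more of the speed.

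5. Validate any smaller tube against one near 2%, using size-matched roach, a separate velocity calibration for each, and the same steps and fatigue endpoint. A second narrow tube is no check, because both may read equally low.

6. Record from overhead. Suspect confinement if tail amplitude plateaus while frequency rises, or if individuals vary more. Repeated surging and retreating suggests too narrow a tube, and unusually fixed station holding suggests too short a one.

These limits come from juvenile grass carp, and 5% is only a precaution. The comparison in step 5 is how you check them for roach in a round tube.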